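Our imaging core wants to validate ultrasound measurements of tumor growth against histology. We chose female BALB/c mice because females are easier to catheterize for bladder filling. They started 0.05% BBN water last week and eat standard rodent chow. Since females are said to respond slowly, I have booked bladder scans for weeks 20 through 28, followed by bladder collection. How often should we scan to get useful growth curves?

Change where and when you scan before choosing a frequency. Your mice are likely to develop urothelial carcinoma in the renal pelvis or ureter. Expect that in well over four fifths of evaluable animals by weeks 17–20, with bladder cancer in less than one fifth. Perhaps a third could die before your first booking, most likely from invasive upper tract tumors that bladder scans and slides would never reveal.

Begin imaging both kidneys along with the bladder at about week four, repeat every week or two, and finish near week 17. Start weighing now, note hunching or hematuria, and measure water use. A mouse that wastes while drinking normally should be presumed to have upper tract cancer until necropsy settles it.

For validation, section the bladder, both renal pelves, and both entire ureters, even after clean scans or unplanned deaths. Score the sites independently. Avoid switching to purified imaging feed, because diet can alter which site is affected.

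This pattern has had little independent confirmation, so treat this cohort as your pilot. For bladder growth curves specifically, use C57BL/6 males.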